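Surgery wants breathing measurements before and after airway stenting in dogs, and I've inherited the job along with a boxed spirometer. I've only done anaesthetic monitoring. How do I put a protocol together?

I'd record awake tidal flow-volume loops through a face mask, using each dog as its own control.

1. Check the spirometer first. It must record both flow directions, export raw traces and resolve small flows. Many human units built for forced blows can't, in which case get a paediatric pneumotachograph.
2. Agree the main outcome with surgery. The expiratory to inspiratory flow ratio at mid-volume is useful, since cervical collapse mainly limits inspiration and intrathoracic tracheal collapse expiration. Also record peak flows, tidal volume, rate and breath timing.
3. Verify volume each session with a calibration syringe, within 3%, and check the mask seal as you would for anaesthesia.
4. Allow 15 minutes to settle in a cool room, then record three 30-second runs, standing with the neck neutral. Keep at least ten breaths without panting or coughing.
5. Measure before stenting, then at about two weeks and three months. Log sedatives, antitussives and a cough score each time.
6. Keep oxygen ready and stop for distress or cyanosis. Skip testing in dogs in crisis.

Plot flow against time too. Severe bronchial collapse, which a tracheal stent won't fix, can cause a fast early exhalation and then a long, low tail that loops hide. Note the share of expiration that the tail occupies, but treat it as exploratory and compare it with bronchoscopy.

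Practise on five healthy dogs, twice each, to learn how much change is just noise, and sort out consent and ethical approval beforehand. For dogs that won't accept a mask, use whole-body plethysmography if available, or standardised video and clinical scores.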